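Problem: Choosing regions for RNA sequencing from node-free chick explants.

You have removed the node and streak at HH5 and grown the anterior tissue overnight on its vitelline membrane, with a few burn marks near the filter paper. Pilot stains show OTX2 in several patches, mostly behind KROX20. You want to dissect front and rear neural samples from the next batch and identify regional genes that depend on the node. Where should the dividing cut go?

Patchy OTX2 behind KROX20 suggests displaced tissue, so your rear sample could contain forebrain. With an open slot and distant burns, the neural halves collide and protrude backwards into the gap.

Fix the culture before dissecting. After excision, clear yolk and saline and push the cut edges together with an eyelash knife. Using a soldering iron at about 250°C, burn membrane spots closely around the entire explant. This lets the midline heal and preserves orientation. Inversion rates are unmeasured, so confirm normal marker order in sibling explants before sampling by position.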